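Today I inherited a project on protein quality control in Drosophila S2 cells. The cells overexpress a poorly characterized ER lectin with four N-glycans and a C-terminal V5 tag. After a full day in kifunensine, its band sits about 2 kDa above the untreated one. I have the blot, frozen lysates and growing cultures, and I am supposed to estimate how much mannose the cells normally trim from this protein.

Dividing the shift by 162 Da would give about three mannoses per glycan, but it would count any extra polypeptide as sugar. An uncleaved signal sequence adds roughly 2–4 kDa, so it fits this gap too.

EDEM1 is my reason for caution. It loses its signal sequence slowly, and after prolonged kifunensine it can still run high with its N-glycans removed. Delayed cleavage is plausible but unproven. The evidence is limited to one overexpressed protein at a high dose, so I need to check my lectin directly.

1. I will look for anything known about its signal cleavage. The C-terminal tag will detect both cleaved and uncleaved forms.
2. The step that matters most is to denature both lysates and incubate each with and without PNGase F. All four samples go on one gel, with the digests adjacent. I must confirm complete digestion, particularly since insect glycans with core alpha-1,3-fucose resist this enzyme.
3. I will estimate the glycan contribution as the gap before digestion minus the gap afterward. If the digests line up, N-glycans explain the shift. Any remaining gap means something else contributes.
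4. If a gap remains, I will hold microsomes in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should pellet. A retained signal anchor predicts a larger pelleted share of lectin after treatment.
5. Aggregates also pellet, so I will separately check solubility in 1% Triton X-100. Claiming signal retention would take direct evidence, such as N-terminal mass spectrometry.

For now, I can report only slower migration, which could reflect glycan or polypeptide processing. If the gap survives digestion, I will say that mannose alone does not explain it and offer signal retention as a hypothesis.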